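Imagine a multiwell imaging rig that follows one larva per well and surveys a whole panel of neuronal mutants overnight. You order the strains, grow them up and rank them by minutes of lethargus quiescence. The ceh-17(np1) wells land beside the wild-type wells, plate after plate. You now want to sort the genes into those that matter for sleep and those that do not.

Every plate repeats the same genetic background, so replication cannot settle this. The distributed ceh-17 strain contains fln-2(ot611), and either that allele or another passenger hides its sleep loss. Before classifying it, check fln-2 in all strains, including your crossing males. Outcross to confirmed wild type, select np1 without ot611, and rerun both versions with controls. Expect the outcrossed worms to sleep less. Then compare, within animals, how sleep duration rises with preceding activity. That relationship is impaired in both versions, and ranking by minutes misses it.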